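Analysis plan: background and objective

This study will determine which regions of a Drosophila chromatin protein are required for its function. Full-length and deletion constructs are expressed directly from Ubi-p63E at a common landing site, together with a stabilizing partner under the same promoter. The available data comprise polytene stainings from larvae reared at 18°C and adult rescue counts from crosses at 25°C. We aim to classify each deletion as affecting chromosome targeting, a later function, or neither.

We will treat rearing temperature as a possible change in protein dose. Joining the datasets by genotype would assume equal expression, yet Ubi-p63E constructs can yield more protein at 18°C, the reverse of the usual GAL4/UAS response. Extra protein could conceal weak targeting and lead us to misclassify a deletion. The evidence is limited to females co-expressing MSL1 and MSL2 at 86Fb, and the magnitude is unknown, so we will measure it in our lines.

1. Identical genotypes will be reared in independent cultures at both temperatures. Extracts will match the sex, stage and tissue relevant to each assay.
2. Immunoblots will detect the transgenic protein and its partner. Wild-type animals expressing the endogenous proteins will show whether cooling adds to existing overexpression. We will not assume that the partner buffers the change, since it may also rise and stabilize more protein.
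3. Bands will be quantified against a twofold dilution series. For each pair of rearings, we will calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A 95% confidence interval for mean log R lying wholly above zero will support an increase.
4. If interpretation requires a cause, we will measure transgene RNA, test an unrelated reporter with the same promoter and site, and repeat the blot without the partner transgene. Abundance alone cannot separate transcription, translation and stability.
5. Every deletion will be compared with the full-length control at equal temperature and copy number. Key stainings will be repeated at 25°C before they are combined with rescue counts.

The fifth step governs classification. A deletion will be described as correctly targeted but functionally defective only if both findings hold at one temperature. If R is close to one with a narrow interval, we will regard temperature-dependent dosage as an unlikely explanation for disagreement between assays.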